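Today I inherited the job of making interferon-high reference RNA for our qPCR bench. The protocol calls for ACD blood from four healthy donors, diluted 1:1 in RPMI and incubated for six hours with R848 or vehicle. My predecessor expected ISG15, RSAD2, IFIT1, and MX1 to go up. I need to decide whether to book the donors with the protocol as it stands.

I should run it as written and expect the interferon genes to rise.

The citrated blood and short incubation made me pause, because that is where predictions borrowed from isolated mononuclear cells can go wrong. The concern applies to oligonucleotides, though. CpG-C and ORN-8L can produce mostly IL-1/NF-κB transcripts there, with hardly any interferon response. My stimulus is R848, a small molecule that, like R837, induces an interferon signature under these very conditions. The ordinary reasoning from TLR7/8 activation holds, and I have no reason to isolate cells or change agonists.

I will normalize the four targets to our reference genes, divide each stimulated value by the same donor's vehicle value, and count how many have at least doubled. R848 should raise inflammatory transcripts as well, which does no harm to this reference material.

Whole-blood results are not uniform from lab to lab, so I will confirm induction in each preparation before aliquoting it, as I would for any reference RNA. I can book the donors now.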